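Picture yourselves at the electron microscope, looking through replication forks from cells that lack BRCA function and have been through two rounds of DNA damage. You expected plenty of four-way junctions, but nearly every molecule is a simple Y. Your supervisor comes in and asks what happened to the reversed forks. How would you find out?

Most people add mirin and call whatever returns "degraded," but mirin also suppresses visible repriming gaps and may create reversals that would never have happened. That last idea is still a hypothesis, so check both explanations. Run fibers under the same treatments and ask whether nascent DNA really shortens. Then leave mirin out and count reversal after one round or two in BRCA-proficient cells, where reversed forks survive. Short tracts that mirin rescues argue for destruction. Full-length tracts, extra gaps and fewer reversals even in protected cells argue that few were made.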